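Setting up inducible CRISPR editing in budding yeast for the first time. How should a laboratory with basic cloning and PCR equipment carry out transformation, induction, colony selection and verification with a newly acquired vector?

Begin with an ADE2 knockout, since red colonies reveal editing. Assuming a galactose-inducible vector:

1. Confirm the plasmid sequence, marker and PAM requirement, then clone the guide.
2. Prepare donor with 50 bp arms that destroys the target site.
3. Transform log-phase cells with 300 ng plasmid and 1 µg donor using lithium acetate/PEG, heating at 42°C for 30 to 40 minutes. Include no-donor, empty-vector and no-DNA controls.
4. Plate on selective 2% galactose at 30°C for three to five days, allowing three hours of recovery first for antibiotic markers.
5. Restreak eight to twelve colonies of different sizes, amplify from outside the arms and sequence. If nuclease and guide each have a GAL1 promoter, pick mostly small ones on day four or five, since the promoters can recombine and give large, often unedited colonies.
6. Grow without selection, confirm plasmid loss and freeze two clones.

Plate an aliquot on selective glucose too, to distinguish failed transformation from galactose or cutting problems.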